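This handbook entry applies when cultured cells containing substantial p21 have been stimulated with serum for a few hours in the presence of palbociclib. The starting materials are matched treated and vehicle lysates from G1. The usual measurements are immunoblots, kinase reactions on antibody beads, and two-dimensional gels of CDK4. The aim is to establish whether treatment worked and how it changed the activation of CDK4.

1. Decide whether treatment worked from phospho-pRb/total pRb in unfractionated lysate. Bead assays show what the kinase can do after the drug has washed off, and cyclin precipitates may stay fully active and T172-phosphorylated at an effective dose.
2. Precipitate p21, cyclin D1 and cyclin D3 in parallel. Activation is expected to drop only in the p21 sample, apparently because treatment leaves the active complexes p21-free. Overlap in untreated cells does not make the antibodies interchangeable.
3. Record activity, CDK4, cyclin and p21 for each sample, because normalized values alone obscure redistribution.
4. Divide activity by recovered CDK4, and the most acidic CDK4 spot by all CDK4 spots. This separates activation from yield.
5. Run a control with roscovitine throughout stimulation to demonstrate a detectable loss of cyclin-bound phosphorylation.
6. Do not escalate the dose when cellular phospho-pRb is suppressed but cyclin beads remain active, since these findings are compatible.
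7. Confirm the pattern locally, as support comes from one line. After p21 depletion, active cyclin D1-CDK4 should still be recoverable from treated lysate.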